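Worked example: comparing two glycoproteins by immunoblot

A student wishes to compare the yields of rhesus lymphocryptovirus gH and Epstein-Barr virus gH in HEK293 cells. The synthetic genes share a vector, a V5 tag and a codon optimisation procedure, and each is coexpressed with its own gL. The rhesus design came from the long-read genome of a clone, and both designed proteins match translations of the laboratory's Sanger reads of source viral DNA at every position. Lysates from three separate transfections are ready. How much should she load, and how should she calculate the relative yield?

Load equal total protein from the two lysates, with a dilution series of each. A single lane per sample can mislead, because a saturated band no longer grows in proportion to the protein present.

Such a comparison needs earlier work when a gene has been copied from an unconfirmed database entry. The RefSeq version of rhesus gH has a probable assembly error near residue 614 that keeps the frame open, removes a cysteine and severely reduces expression. Neither close homology nor matched vectors protect against it. This student, however, used the resequenced gene, and both her designs agree throughout with independent reads of source DNA. That question is settled, and she can proceed normally.

1. Measure each lysate with a protein assay compatible with the lysis buffer.
2. Load a twofold series, starting for example with 20, 10, 5 and 2.5 micrograms. The volume in microlitres is the desired mass divided by the concentration in micrograms per microlitre. Put both species and a mock-transfected control on the same gel.
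3. Transfer the proteins and image a total protein stain.
4. Probe for V5 and record an exposure without saturated pixels.
5. Subtract local background, and retain the loads at which halving the input roughly halves the signal.
6. Divide each gH signal by the total protein signal in its lane. Relative yield is the normalised rhesus value divided by the normalised EBV value.
7. Calculate this ratio separately for each transfection and report its spread. Dilutions of one lysate are not independent replicates.

Correct sequences do not guarantee equal yields. If one band is consistently weaker, the student should check transfection efficiency, gL expression and loss into the insoluble fraction. When those are comparable, she can report a real difference in expression under these conditions. Neither construct needs rebuilding.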